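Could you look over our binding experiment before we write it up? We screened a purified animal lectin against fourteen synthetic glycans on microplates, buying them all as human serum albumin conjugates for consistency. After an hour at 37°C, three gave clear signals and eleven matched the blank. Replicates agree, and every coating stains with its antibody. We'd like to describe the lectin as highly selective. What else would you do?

Your selectivity claim rests on eleven glycans that the lectin has met only on albumin. Changing the carrier can turn an apparent non-binder into a binder, and a sugar that an antibody detects may still be poorly presented for your protein. The evidence is too sparse to favor either carrier, so compare them directly.

1. Obtain the panel on polyacrylamide as well, plus both unconjugated carriers. Check structures, spacers and loadings, and prefer epitopes with their precursor chains.
2. Coat the pairs together at about 10 µg/ml, verify coating, and titrate at 37°C and 4°C. Subtract matching blanks and compare within each carrier.
3. Seek corroboration on glycosyltransferase transfectants versus empty-vector cells.
4. Compete the hits with soluble conjugate from around 400 µg/ml, including a non-binding conjugate control.

Count reproducible, specific binding on either carrier, stating the conditions, and show disagreements unaveraged as presentation-dependent. Reserve "no detectable binding" for glycans that fail all four conditions with working controls. Leave a negative unresolved if the cells contradict it or you cannot buy the second form.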